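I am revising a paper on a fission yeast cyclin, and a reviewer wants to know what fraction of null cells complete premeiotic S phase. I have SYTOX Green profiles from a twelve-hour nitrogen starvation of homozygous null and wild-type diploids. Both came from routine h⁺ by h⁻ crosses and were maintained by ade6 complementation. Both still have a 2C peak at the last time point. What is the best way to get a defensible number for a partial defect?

The usual calculation subtracts the wild-type 2C fraction from the mutant's, but this assumes that both cultures hold the same share of cells able to attempt meiosis. Your selection gives no such assurance. Some cells will express only P or only M and should remain unreplicated, while others mate and add to the higher peaks. Their share is poorly quantified, so you cannot treat it as a fixed background.

I would repeat the experiment in new strains. Use prototrophic mat1-P and mat1-M haploids that each carry H1Δ17, which prevents switching, the probable source of the mixture. Link a different antibiotic marker to each mat1 allele, and delete the cyclin in both parents with a third. Cross them, select on both antibiotics the next day, and use fresh colonies. Make a matching wild type.

Include distinct fluorescent reporters driven by the map3 and mam1 promoters, and confirm that starved cells turn on both. Then exclude clumps and compare the fractions moving from 2C to 4C, checking by microscopy that those cells are meiotic.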